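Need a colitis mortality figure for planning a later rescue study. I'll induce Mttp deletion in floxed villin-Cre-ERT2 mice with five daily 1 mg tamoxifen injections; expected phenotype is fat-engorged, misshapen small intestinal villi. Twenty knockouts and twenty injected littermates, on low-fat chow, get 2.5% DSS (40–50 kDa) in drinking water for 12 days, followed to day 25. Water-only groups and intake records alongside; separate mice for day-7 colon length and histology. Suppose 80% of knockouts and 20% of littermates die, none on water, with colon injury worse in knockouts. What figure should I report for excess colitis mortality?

I have 16 of 20 knockouts dying against 4 of 20 littermates, and I want to follow the DSS from bottle to death before calling that difference colitis.

The first step is drinking. Knockouts with malabsorption might drink more and receive a larger dose, but it would take a substantial difference to explain fourfold mortality, and the intake records would show it. Both groups receive tamoxifen, and survival on water shows that the deletion alone is not lethal over this period.

Next, the DSS passes through the small intestine, where the villi are already engorged and misshapen. Could it destroy them and kill the mice that way? A highly charged polymer of 40–50 kDa is poorly absorbed, and it passes through this segment fairly quickly and in dilute form. Stored fat inside enterocytes gives it no obvious new route of attack, and low-fat chow limits that loading. To change the interpretation, small-bowel injury would have to cause a good share of the twelve extra deaths. Nothing here points to that, although a look at the small intestine in the day-7 mice would be easy.

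Most of the DSS then reaches the colon, where water is removed, contents linger and barrier damage exposes tissue to dense bacteria, before it leaves in the faeces. This is where I expect the injury, and the knockouts do have worse injury there. Poor nutritional reserves may make the resulting bleeding and fluid loss harder to survive, but those would still be deaths from colitis. Follow-up to day 25 captures delayed deaths after withdrawal.

I would report an excess mortality of 60 percentage points by day 25, from 80% versus 20%, or a fourfold risk, with a rough 95% interval of 30 to 77 points. For the rescue study, I would use 80% as the expected untreated knockout mortality under this regimen.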